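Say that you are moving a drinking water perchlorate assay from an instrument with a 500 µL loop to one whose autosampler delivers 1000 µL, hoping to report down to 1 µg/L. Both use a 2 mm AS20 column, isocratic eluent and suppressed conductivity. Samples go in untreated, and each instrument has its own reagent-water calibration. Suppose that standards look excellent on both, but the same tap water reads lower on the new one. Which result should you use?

**Likely cause.** Suspect the larger injection. The loss of perchlorate response in a drinking water matrix grows with volume. Near 1 µg/L, expect area to fall about 15% at 500 µL and 30–45% at 1000 µL. Clean standards cannot show it. Outcomes vary between laboratories, so confirm it on your instruments.

**Test.** On each, inject the tap water, the tap water spiked at your decision limit, and an equal reagent-water standard in triplicate. Recovery (%) is 100 × (spiked response − unspiked response) / standard response. Accept 85–115% without correction.

**Remedy.** If the new instrument recovers too little, set it to 500 µL and allow for a quantification limit near 1.5 µg/L. If recovery is still poor, clean samples on a barium/silver/hydrogen cartridge and test again, processing a blank and a standard the same way. Redrawing baselines may not help.

**Reporting.** Use the result from a configuration that passes and whose calibration includes your limit. If neither qualifies at 1 µg/L, raise the reporting limit or adopt heart-cutting or mass spectrometric detection.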